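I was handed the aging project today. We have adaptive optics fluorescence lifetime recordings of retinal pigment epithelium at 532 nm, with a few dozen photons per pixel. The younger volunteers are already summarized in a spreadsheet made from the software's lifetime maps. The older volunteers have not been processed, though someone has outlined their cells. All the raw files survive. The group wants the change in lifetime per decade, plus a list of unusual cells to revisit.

If I pool photons within those outlines and keep the spreadsheet, I could manufacture aging. Pooled fits tend to read longer than pixel-kernel fits, perhaps because they capture the sparse slow tail. I'll therefore sum raw histograms per cell for everyone and fit two exponentials by maximum likelihood before regressing subject means on age. The offset can vary with counts and estimator, and other labs' findings are mixed, so I'll measure it by processing identical recordings both ways. I'll pick unusual cells by phasor coordinates, since individual fit components still repeat poorly.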